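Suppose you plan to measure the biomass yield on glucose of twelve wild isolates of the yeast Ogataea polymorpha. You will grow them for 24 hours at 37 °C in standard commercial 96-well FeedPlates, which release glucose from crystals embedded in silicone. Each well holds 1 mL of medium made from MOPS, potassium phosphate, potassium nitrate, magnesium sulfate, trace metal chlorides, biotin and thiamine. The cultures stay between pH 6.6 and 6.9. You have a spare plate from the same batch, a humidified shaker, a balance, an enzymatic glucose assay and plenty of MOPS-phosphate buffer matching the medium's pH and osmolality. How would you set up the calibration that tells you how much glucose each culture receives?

The yield needs the glucose delivered over 24 hours, and the cultures will consume it as it appears, so release has to be measured in cell-free wells. The spare plate is from the same batch. What needs deciding is whether the matched buffer can stand in for the medium.

Release depends on water entering the silicone, dissolving the crystals and driving glucose solution out. Temperature and osmolality therefore matter, and both can be matched. The pH is matched too, and the cultures move only between 6.6 and 6.9, so drift is unlikely to matter much.

Could an ingredient missing from the buffer act on the matrix? A small uncharged species such as ammonia could enter silicone, which would make me hesitate with an ammonium medium. Here the nitrogen is nitrate, and the ammonium made from it should be assimilated largely inside the cells. The other salts should stay in the water, and the vitamins are too dilute to be plausible influences. I see no reason to reject the buffer.

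Glucose accumulates in cell-free wells, but it should remain dilute beside the nearly saturated solution around the crystals, so I expect little loss of driving force. An early burst would distort a total extrapolated from a rate, but a direct endpoint includes it. Evaporation is more relevant, since even a humidified shaker can lose water at 37 °C, inflating the concentration. Weighing the plate for lost glucose would fail because the matrix takes up water.

I would fill eight wells spread across the spare plate with 1 mL of sterile matched buffer each, and incubate it beside the cultures with the same seal, shaking and start time. At 24 hours I would assay each well enzymatically. My one precaution is to recover and weigh each well's liquid, converting mass to volume by its density, so that concentration is multiplied by the actual final volume. The mean amount is the glucose each culture receives, and subtracting any left in its supernatant gives consumption for the yield. I am fairly confident that this simple calibration is adequate.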